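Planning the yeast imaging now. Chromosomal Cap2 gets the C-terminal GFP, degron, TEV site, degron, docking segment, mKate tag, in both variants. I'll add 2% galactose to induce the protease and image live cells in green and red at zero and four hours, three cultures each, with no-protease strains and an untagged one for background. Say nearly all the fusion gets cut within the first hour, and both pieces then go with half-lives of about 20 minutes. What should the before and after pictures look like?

Cap2 is a subunit of actin capping protein, so its starting pattern should be cortical actin patches over some cytoplasmic signal. A bulky tag could displace it, but it would have to disrupt assembly with Cap1 or actin binding substantially to erase that pattern. Cap2 generally tolerates C-terminal fluorescent tags, and your zero-hour images will show directly whether this one reaches the patches. I would not expect mislocalisation to change the result.

The two time points also differ in sugar, culture density and possibly autofluorescence. The no-protease strains account for changes in Cap2 expression and imaging, provided they get the same galactose treatment, and the untagged strain should be treated likewise. Background will not cancel between green and red, so subtract it separately for each channel and time. These differences could affect a faint remainder, but are unlikely to mimic a severalfold loss confined to the protease strains.

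Continued synthesis sets the floor. Three hours after cleavage is about nine half-lives, leaving well under 1% of the original protein, but the gene remains active. Assuming a doubling time of two to three hours and an otherwise stable fusion, a 20-minute half-life leaves roughly 10 to 15% of the starting protein, plus any awaiting cleavage. Fluorescence should be lower still, because many new molecules will be destroyed before their chromophores mature.

Before induction, expect coincident green and red cortical dots in both variants, concentrated in small buds and at the necks of dividing cells. At four hours, both colours should be largely gone, with cells near the untagged background and at most faint residual patches. Released mKate may briefly appear diffuse early on, but it should not build up into a bright red cytoplasm. The no-protease strains should keep their patches in both channels.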